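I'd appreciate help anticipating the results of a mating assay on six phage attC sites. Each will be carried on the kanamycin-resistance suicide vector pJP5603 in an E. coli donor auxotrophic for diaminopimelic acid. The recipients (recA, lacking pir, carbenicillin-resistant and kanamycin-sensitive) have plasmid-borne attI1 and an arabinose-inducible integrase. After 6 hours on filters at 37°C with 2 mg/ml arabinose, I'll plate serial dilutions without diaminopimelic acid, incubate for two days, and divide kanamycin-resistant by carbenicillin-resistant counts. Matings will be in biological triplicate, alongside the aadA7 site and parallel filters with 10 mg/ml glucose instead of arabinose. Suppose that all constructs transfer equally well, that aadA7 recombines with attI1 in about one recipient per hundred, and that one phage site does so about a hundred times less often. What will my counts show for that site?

Let's follow a plasmid into a recipient. Without Pir, pJP5603 cannot replicate, so lasting kanamycin resistance requires it to join another replicon. Recombination with plasmid-borne attI1 does that, and the resistance gene brings its own promoter. Carbenicillin counts all recipients, so our ratio estimates the fraction that captured the vector.

This assay was developed for integron cassette sites, and relies on conjugation delivering a single strand that folds into the hairpin the integrase recognises. Would phage sites behave differently? Cloned into the same vector, they arrive in the same way, and phage origin adds no further requirement. We do need to orient them so that the recombinogenic bottom strand is transferred, as for aadA7. The wrong orientation would lower recombination, but here we have already stipulated the frequency at which it occurs.

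Next, could something else make colonies? To distort a signal of one in ten thousand, background would need to approach one in a hundred thousand. Donors cannot form colonies without diaminopimelic acid, especially once diluted. The recA mutation suppresses homologous insertion, while spontaneous kanamycin resistance and illegitimate insertion should be roughly one in ten million or less. Integrase-mediated insertion at secondary sites is also much rarer than recombination with an available attI1. The glucose filters will reveal integrase-independent background, although leaky expression may contribute a few real recombinants, and junction PCR can confirm the products.

So we should see a kanamycin-to-carbenicillin ratio near 10⁻⁴ for the phage site, against about 10⁻² for aadA7, with the glucose controls far lower. If we recover roughly 10⁸ recipients per filter, that means about 10⁴ resistant colonies' worth of cells, so plating a hundredth gives about 100 colonies. The counts should faithfully show a functional site about a hundredfold less active than aadA7.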